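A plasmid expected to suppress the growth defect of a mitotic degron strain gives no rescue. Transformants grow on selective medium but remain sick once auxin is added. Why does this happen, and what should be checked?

Most likely the plasmid supplies too little activity, or its gene needs some of the depleted protein to work. Suppressors of temperature-sensitive alleles often cannot bypass near-complete loss, and selection only confirms the marker.

Spot several transformants on selective plates with 0, 25, 100 and 500 µM auxin, beside empty vector and a plasmid carrying the untagged target gene. Rescue only at low auxin suggests that residual protein is needed. If only the untagged gene rescues, sequence your plasmid, check expression (GAL promoters need galactose without glucose) and try a 2-micron version. Sickness without auxin suggests toxicity, so lower the expression instead. If growth is worse than with empty vector only on auxin, try reducing that gene's activity. Partial securin depletion, for example, can leave budding yeast with too much active separase, so extra ESP1 makes things worse.

If even the untagged gene fails, test the TIR1 parent for auxin toxicity, and remake the degron strain if that parent grows normally.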